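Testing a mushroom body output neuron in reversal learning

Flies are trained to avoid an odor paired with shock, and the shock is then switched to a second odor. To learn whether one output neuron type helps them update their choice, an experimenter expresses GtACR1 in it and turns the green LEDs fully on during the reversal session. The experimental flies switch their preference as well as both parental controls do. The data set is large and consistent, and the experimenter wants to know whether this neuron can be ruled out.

Repeat the experiment in dimmer light, with both parental controls at every intensity, before ruling the neuron out. Full brightness seems the most stringent test, but a silencing phenotype can appear at a low dose and disappear at a high one. A large sample at the maximum cannot reveal this. Possible explanations include opsin and membrane properties, feedback in the recurrent circuit, and behavioral responses to the light.

1. Begin with 1, 5, 20 and 100 percent of maximum, extending the series if an effect appears only at one end. Illuminate only the reversal event under test.
2. Hold pulse frequency, duty cycle and duration constant, and record them along with irradiance at the flies' position. Mean irradiance equals peak irradiance multiplied by duty cycle. Measure each chamber, because different diffusers deliver different doses at the same percentage setting.
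3. At each dose, subtract each control's mean reversal score from the experimental mean. Give confidence intervals and correct for multiple comparisons.
4. Test the genotype-by-dose interaction. A significant result at one intensity and a nonsignificant result at another do not establish that the effects differ.
5. Examine walking at every dose, since choice scores are unreliable when flies cannot move normally.
6. Confirm any effective dose in fresh flies. Where possible, record the neuron's activity at both effective and ineffective doses. Start a new series for any other driver or opsin.

Report the whole series. A replicated deficit confined to dim light supports a contribution under those conditions. Reserve "not required" for a neuron whose inhibition has been verified and whose effect is negligible at all doses.

Dim light is not always superior, and some silencing phenotypes are readily obtained at full intensity. The evidence for lost effects covers very few cell types and establishes neither a mechanism nor a best dose. Only the series will show how this neuron behaves.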